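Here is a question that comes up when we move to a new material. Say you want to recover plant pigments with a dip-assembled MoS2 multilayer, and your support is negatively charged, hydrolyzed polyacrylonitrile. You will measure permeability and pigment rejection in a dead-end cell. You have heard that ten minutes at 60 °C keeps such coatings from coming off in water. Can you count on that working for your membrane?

No, it is not assured. What we know applies to lab-cast polysulfone/sulfonated polysulfone. There, never-dried MoS2 multilayers can partly peel off in water, and brief drying largely prevents it. Polyacrylonitrile is untested, so assume your film can peel too, however attractive the opposite charges look on paper.

Start from the established recipe. Build nine bilayers using reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). On the polysulfone blend, that polycation gives up about a fifth of its permeability on drying, while the free polymer gives up about two fifths. Use the oven at 60 °C for ten minutes, and do not let the support dry right through, as a precaution against collapsing its pores.

Because your support differs, make matched coupons, dry one set, immerse both, and look for floating film. The result to expect, if the behavior carries over, is that any peeling is largely confined to the undried set. Should the dried set shed too, revisit support charge and layer count. Otherwise, take the dried coupons forward to your pigment measurements.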